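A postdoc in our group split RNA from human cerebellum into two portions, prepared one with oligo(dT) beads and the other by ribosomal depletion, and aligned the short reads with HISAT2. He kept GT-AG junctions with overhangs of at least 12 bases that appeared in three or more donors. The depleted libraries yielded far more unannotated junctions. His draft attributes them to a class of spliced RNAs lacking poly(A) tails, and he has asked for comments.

The conclusion is premature. Depleted libraries retain intronic repeats, and HISAT2 can split an unspliced read between two similar copies, creating a false intron that passes all his filters. In brain, expect this to affect several percent of spliced alignments after depletion, against about one percent after poly(A) selection. He should run EASTR on each sample, which flags junctions by flank similarity and genomic copy number, and remove the supporting alignments. He should then report both flagged fractions and recount distinct junctions. Any excess left merits investigation, although it remains unproven.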